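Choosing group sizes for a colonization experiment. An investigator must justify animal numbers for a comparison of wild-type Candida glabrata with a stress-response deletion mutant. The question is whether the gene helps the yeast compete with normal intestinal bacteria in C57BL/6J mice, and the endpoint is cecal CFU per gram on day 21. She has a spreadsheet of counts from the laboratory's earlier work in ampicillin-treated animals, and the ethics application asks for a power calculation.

Most people would take the mean and variance from the spreadsheet. However, ampicillin raises burdens and disturbs the competitors under study. The new experiment needs untreated mice, which may carry only about 10³ CFU/g or clear the yeast within days. Three-week persistence is documented from just one facility, and the disagreement between laboratories is unexplained. No group size will rescue a day-21 comparison if the wild type has already gone.

Base the calculation on a local wild-type pilot. Keep eight-week-old females in several cages on chow and plain water, gavage 10⁸ cells once, and house saline controls apart. Plate stool about twice weekly and cecum on day 21, including undiluted homogenate. With 50 mg in 1 mL and 0.1 mL plated, 10³ CFU/g gives five colonies, so extra plates are worthwhile.

Proceed if most mice plateau and remain positive while controls stay negative. Use both the fraction positive and the spread of log counts to size the groups, since the mutant may simply be cleared. If the pilot fails, check viability and the detection limit before reconsidering the model.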